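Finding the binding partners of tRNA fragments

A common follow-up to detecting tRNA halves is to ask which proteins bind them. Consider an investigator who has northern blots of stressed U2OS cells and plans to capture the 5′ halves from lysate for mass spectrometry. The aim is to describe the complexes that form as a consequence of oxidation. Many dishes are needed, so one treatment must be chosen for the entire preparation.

Most investigators reach for arsenite, yet its cleavage survives the antioxidant N-acetylcysteine (NAC), so the captured complexes could not safely be attributed to oxidation. Prepare lysate after 2 hours in 100 µM menadione, whose effect NAC abolishes. Menadione also supplies more halves, because it both liberates RNases from the inhibitor RNH1 and oxidatively inhibits the ligase RTCB. Arsenite only liberates the RNases, and peroxide only inhibits the ligase.

Because reports vary, confirm before scaling up that 5 mM NAC suppresses the halves. Include a non-thiol antioxidant, as NAC can bind menadione directly.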